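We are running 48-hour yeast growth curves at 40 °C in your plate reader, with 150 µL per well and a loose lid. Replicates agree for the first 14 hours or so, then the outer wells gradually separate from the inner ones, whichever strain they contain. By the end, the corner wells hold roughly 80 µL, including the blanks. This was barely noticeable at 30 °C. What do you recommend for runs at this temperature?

Your outer wells are evaporating, which concentrates the medium and changes the optical path. We recommend sealing the plate and keeping samples out of the perimeter.

- Use the inner 60 wells, and fill the outer 36 with 200 to 250 µL of sterile water. Fill the spaces between wells too, if your plate allows it.
- Replace the loose lid with an optically clear, gas-permeable membrane. These still pass some water vapour, so if losses persist, try a lid taped around its edge. Avoid airtight films, which restrict oxygen and can bulge with CO2.
- Raise the culture volume to 200 µL, provided shaking doesn't splash the cover.
- Prewarm the plate and, if your model allows, set the top heater 1 to 2 °C warmer to prevent condensation.
- Scatter replicates and blanks across the inner wells, so position isn't mistaken for a strain effect.

Before the next experiment, run a medium-only plate for 48 hours and check the volumes at the corners and centre of your sample area. Aim for less than about 10% loss. If it is still higher, or you need all 96 wells, use a plate with a built-in water moat.

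In your existing runs, growth rates from the first 14 hours are probably usable, especially from inner wells. Discard the later outer-well readings, because blank subtraction cannot correct for growth in concentrated medium.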